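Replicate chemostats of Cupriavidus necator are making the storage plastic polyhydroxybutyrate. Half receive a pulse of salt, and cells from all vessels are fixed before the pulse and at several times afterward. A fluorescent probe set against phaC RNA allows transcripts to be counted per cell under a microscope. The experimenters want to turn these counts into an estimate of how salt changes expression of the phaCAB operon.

A probe counts only the RNA segment it binds, and each segment has its own balance of supply and loss.

Let s be the rate at which a gene is transcribed, including internal starts and allowing for upstream termination. Let k be its RNA's loss constant through decay and growth. Its abundance m obeys dm/dt = s − km and settles at s/k. The treated-to-control ratio is therefore R = (treated s / control s) × (control k / treated k).

A shared promoter fixes only part of s and does not fix k. Hence R can equal one for phaC while lying above or below one for its neighbors. Different values of k also give different response speeds.

It follows that phaC, phaA and phaB each need probes at every sampling time. Calculate log2 R per gene, with confidence intervals based on vessels, and compare it with polymer per cell. Test divergence through differences in log2 R between genes, and quote an operon-wide value only if those differences are demonstrably small.

The algebra shows that disagreement is possible without saying how common it is. Until the comparison is made, the counts describe only phaC.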